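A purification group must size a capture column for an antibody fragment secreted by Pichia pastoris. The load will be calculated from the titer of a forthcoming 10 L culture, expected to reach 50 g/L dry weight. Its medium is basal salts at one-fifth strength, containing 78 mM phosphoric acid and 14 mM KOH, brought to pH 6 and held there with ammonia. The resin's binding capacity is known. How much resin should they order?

Resin volume follows from titer, which reflects secretion minus degradation. Degradation may depend on nitrogen, which initially enters by neutralizing acid:

Ammonium ≈ 1.1 × 78 − 14 ≈ 70 mM.

That builds only 12 g/L of dry cells, and pH control need not replenish it. In this medium, proteolysis can abruptly eliminate the entire product, outrunning daily checks. Therefore, include 5 g/L ammonium chloride before pH adjustment and inoculation, adding nearly 100 mM. The starvation link is unproven, so verify integrity on reducing gels of closely spaced samples before dividing load by capacity.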